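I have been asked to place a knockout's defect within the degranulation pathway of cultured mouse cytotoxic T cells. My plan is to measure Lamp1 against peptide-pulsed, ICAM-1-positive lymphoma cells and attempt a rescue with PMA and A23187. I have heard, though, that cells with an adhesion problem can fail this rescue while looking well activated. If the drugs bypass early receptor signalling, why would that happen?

The drugs don't supply LFA-1 engagement, which robust degranulation against these targets needs, along with antigen. Alone, they give plenty of CD69 and only modest Lamp1. Poor contact can therefore leave Lamp1 low even with CD69 largely intact and centrosomes polarised. Most likely, pulling through LFA-1 and talin helps trigger fusion, though merely keeping the cells together might explain it. Not every lab sees the same responses, so I'll compare drugs alone with drugs plus targets in my controls. If targets add a lot, I'll count conjugates before blaming the granules.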